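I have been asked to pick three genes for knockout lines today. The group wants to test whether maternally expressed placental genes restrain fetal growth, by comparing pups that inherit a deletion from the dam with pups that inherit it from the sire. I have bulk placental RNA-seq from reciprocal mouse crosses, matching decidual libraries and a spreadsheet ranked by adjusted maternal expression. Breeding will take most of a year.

Taking the top three rows could commit us to deleting genes that the fetus expresses from both alleles, or hardly expresses at all. Dissected placenta retains the mother's cells from the invasion front. Those cells are a small minority of whole decidua, so a decidual adjustment removes too little of whatever they specialize in making. If they provide 80% of a biallelic gene's transcripts, it reads 90% maternal whichever way we cross. My ranking could actively favor such genes.

I will rebuild the shortlist first. For each autosomal gene, I will take one strain's allele fraction when it comes from the dam and subtract its fraction when it comes from the sire. I will compute r as decidual over placental expression, fit bias ≈ c × r among presumed biallelic genes, and deduct c × r throughout. I will keep significant, replicated scores of magnitude 0.4 or more, dropping genes with r above 3 and new candidates enriched in blood. New maternal candidates must also reach 0.7 under my largest c.

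Next I will compare them with established imprinted genes. A nearly all-maternal set that seldom sits near parent-specific methylation would worry me, though some imprints work without methylation.

None of that justifies ordering a mouse, because an interface gene can pass every numerical filter. The real effort goes into two further checks. I will locate each transcript in spatial single-cell data or stained sections. Expression in maternal cells against the trophoblast makes the spreadsheet value unusable, even when the fetal side expresses it too. Then I will request allele-specific measurements from trophoblast cultured from both crosses, with its fetal genotype confirmed.

Only genes that stay maternal there qualify as new targets. The others get the note "maternal excess in tissue, fetal allelic status unknown." If the order cannot wait, I will recommend already validated genes.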